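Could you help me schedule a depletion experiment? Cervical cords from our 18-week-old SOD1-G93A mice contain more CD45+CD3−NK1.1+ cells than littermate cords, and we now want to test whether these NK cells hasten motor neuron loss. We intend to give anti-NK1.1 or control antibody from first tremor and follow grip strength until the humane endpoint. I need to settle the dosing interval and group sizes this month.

Identify the target cells before scheduling doses. Microglia and CD45-high F4/80+ cells can bear NK1.1 in this model, with microglial Klrb1c suggesting real expression. Your increase may involve no lymphoid cells, and the antibody might affect myeloid ones.

Published findings conflict, so run a pilot. Separate myeloid cells using CD45, CX3CR1 and F4/80, measure their NK1.1, and count CD3−NK1.1+NKp46+CD49b+ cells among the remainder. If the NK increase persists, plan the depletion and monitor both lineages. If myeloid cells stain, any benefit cannot be credited to NK loss alone.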